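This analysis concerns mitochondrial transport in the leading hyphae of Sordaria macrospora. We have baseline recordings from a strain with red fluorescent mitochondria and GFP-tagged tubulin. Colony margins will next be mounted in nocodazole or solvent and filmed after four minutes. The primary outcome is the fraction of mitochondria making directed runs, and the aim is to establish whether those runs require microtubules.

We will fix the dose before scoring transport. Yeast doses near 50 µM may leave working tracks, since immediate depolymerization in the related Podospora takes about 350 µM. Reports from other labs are mixed and Sordaria may need less, so we will check directly. Using a 33 mM stock and 1.1% DMSO throughout, we will test roughly twofold steps from 30 to 350 µM and adopt the lowest that clears bundles in leading hyphae by four minutes. Runs in cells retaining bundles will be classed as inconclusive.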